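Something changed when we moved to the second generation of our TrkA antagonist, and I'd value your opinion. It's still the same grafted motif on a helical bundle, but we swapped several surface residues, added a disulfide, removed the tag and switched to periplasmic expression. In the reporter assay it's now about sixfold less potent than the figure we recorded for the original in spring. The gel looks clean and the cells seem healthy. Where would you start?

I'd start by running both generations on the same plate with one batch of NGF, after measuring their concentrations afresh. Changes in cell passage or NGF activity since spring could explain sixfold. Use an NGF dose near its EC80, and recalculate the extinction coefficient if you changed any aromatics.

If the original has weakened too, your redesign is probably fine. If the gap persists, check intact mass, nonreducing SDS-PAGE and SEC for retained signal peptide, clipping or disulfide-linked dimers, and repurify or change the expression conditions if you find them.

If the material is sound, revert the disulfide and surface swaps separately, since either could disturb the motif, and compare TrkA binding. Restore the tag in a third construct. Rebuild from the original with whichever changes prove harmless.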